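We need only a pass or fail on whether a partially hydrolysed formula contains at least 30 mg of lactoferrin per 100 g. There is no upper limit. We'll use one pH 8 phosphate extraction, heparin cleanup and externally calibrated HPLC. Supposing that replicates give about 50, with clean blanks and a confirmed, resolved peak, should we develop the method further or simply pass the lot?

Best answer: Whenever samples go through a cleanup that standards avoid, losses go uncorrected. That may well happen here, since labs report anything from about half to nearly full recovery from such formula. Anyone needing its true content should check spikes and, if recovery is poor, use pH 6.0 phosphate with urea, NaCl, EDTA and Tween 20.

To spoil your decision, though, a loss would have to drag a good lot below the limit. Your reading would already be above 30, and recovering more could only raise it. Keep the plain extraction and pass the lot.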